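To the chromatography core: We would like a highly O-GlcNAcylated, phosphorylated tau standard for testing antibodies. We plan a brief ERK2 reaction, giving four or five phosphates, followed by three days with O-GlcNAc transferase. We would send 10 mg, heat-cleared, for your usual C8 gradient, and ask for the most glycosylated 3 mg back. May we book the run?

Reply: Your sample would arrive varying in a second respect besides the one you want selected. Where the wanted difference barely moves a peak, such background variation can drown it out.

Four or five phosphates can be arranged in many ways, and that mixture probably obscures the sugar. Even at this level, C8 gives no detectable O-GlcNAc enrichment. You would sacrifice most of your protein for a standard no better than the input.

Please send it glycosylated but unphosphorylated, when the column can enrich it. We will identify rich fractions by MALDI-TOF and return the others for desalting, another three-day glycosylation and a second run. Expect about 3 mg averaging two sugars, and phosphorylate that. Even heavy phosphorylation would aid glycosylation only about 1.4-fold, whereas sugar barely alters overall phosphorylation. It can lower nearby sites in a mild reaction, so check your epitopes after the final ERK2 step.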